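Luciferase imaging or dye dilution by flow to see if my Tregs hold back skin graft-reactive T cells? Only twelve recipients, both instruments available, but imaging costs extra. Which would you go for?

I'd use dye dilution. It directly measures division, gives you cell numbers and phenotype from the same mice, and needs neither luciferase-expressing responders nor imaging fees.

Use five grafted mice with responders alone, five with responders plus Tregs, and two with syngeneic grafts to define background. Give about 1 million congenically marked, CellTrace Violet labelled TCR transgenic responders intravenously, with Tregs at 1:1 and separately identifiable. Transferring about a week after grafting lets lymphatic drainage reconnect. Harvest draining nodes, nondraining nodes and spleen four to five days later, keeping to one time point because twelve mice won't stretch to a full time course.

Add counting beads and make absolute divided responders at each site your main readout, since percent divided can saturate and hide real suppression. Read counts and dye profiles across sites together, because antigen-specific Tregs may hold divided cells in the draining node, making it look unchanged or higher despite suppression. More cells there with fewer in spleen and graft suggests retention, which you'd check with consecutive daily harvests in a later cohort. Include IFN-gamma and, if possible, a graft digest, because Tregs may curb function or infiltration more than division. With polyclonal responders, give 5 to 10 million, as only a minority will react.

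Imaging is worth paying for if your real question is whether suppression lasts for weeks, or you need graft survival from these same twelve animals. In that case, use luciferase-positive responders, six mice per group, and image twice weekly at a fixed interval after 150 mg/kg luciferin.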